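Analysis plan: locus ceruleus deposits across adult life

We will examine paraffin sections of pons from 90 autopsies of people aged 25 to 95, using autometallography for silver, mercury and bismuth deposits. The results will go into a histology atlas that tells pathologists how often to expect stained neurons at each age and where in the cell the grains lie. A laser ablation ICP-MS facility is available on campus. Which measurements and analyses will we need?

Autometallographic grains form when certain inorganic metal deposits catalyse the deposition of silver from a developer, growing until they can be seen under the microscope. A positive section therefore records the presence of stainable deposits.

Trouble arises when that result is used to decide who carries the metals at all. In paraffin sections of adult locus ceruleus, about half or more of unstained cases show silver, mercury or bismuth on ablation maps, so a count of carriers needs both methods throughout. Our atlas, however, describes what a pathologist will see with the stain. A donor with mapped metal and no grains would still be correctly scored as unstained, whatever the reason for the difference. Staining alone measures our outcome.

1. We will section each block at a comparable level and confirm that the locus ceruleus is present.
2. We will use one development protocol, mix ages within batches, and include a known positive section in each batch. Batches with a failed control will be repeated.
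3. We will keep an undeveloped neighbouring section to help distinguish grains from neuromelanin.
4. Before reading slides, we will fix the number of grains that defines a positive neuron and the number of such neurons that defines a positive donor.
5. Two readers, blind to age, will count stained and total neurons on each side and note where the grains lie. They will settle disagreements by joint review.
6. For each age band, we will divide positive donors by assessable donors and give a 95% binomial confidence interval. We will also summarise the percentage of stained neurons per donor.
7. Tables and captions will refer to "stainable deposits", without assigning the grains to an element or calling unstained donors metal-free.

We will proceed with autometallography alone on all 90 cases and book no ablation time.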